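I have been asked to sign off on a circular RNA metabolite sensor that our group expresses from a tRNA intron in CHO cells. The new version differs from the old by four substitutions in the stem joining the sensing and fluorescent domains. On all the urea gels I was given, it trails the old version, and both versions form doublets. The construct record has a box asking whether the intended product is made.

I cannot fill in that box from mobility. Urea may leave a circle partly structured, so four changed bases could slow a correctly joined sensor. Even the doublets could contain just one junction. My leading guesses are conformation and modification, both unverified.

I will make cDNA from each excised band, amplify across the join with divergent primers, and check the reads against each precursor for exon gained or intron lost. Matching junctions would mean no detected boundary change. Until then, my entry reads "slower migration, cause undetermined," with no hint of miscutting.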